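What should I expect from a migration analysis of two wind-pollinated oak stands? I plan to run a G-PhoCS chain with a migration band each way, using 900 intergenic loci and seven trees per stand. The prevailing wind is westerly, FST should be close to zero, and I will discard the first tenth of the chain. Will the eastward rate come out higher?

Best answer: Your comparison would rest entirely on variation inside one chain. Error bars obtained under one setup leave out whatever would change under another, so they can make a fragile ordering look firm. Perception researchers meet this when successive groups of raters prefer slimmed male faces in photographs, yet the preference vanishes with two-view 3D models, for reasons unknown.

Your unvaried setup is the chain's start, and your negligible FST suggests that it could matter. Once Nm passes roughly 1, G-PhoCS can return different amounts and opposite directions from the same data, probably because such well-mixed populations retain few clues to direction. Eastward might win, and you would credit the wind, when another seed might favour westward. The threshold is approximate, so for your oaks this is a suspicion to check.

Run three or more seeds and compute Nm for each as M times the recipient's θ, divided by 4. Then simulate your sizes, split time and sampling with one-way and symmetric Nm of 0.01, 0.1, 1, 2 and 10, analysing each in replicate. If either real estimate exceeds about 1, report high gene flow of unresolved direction, unless the runs agree and the simulations recover direction without inventing asymmetry.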